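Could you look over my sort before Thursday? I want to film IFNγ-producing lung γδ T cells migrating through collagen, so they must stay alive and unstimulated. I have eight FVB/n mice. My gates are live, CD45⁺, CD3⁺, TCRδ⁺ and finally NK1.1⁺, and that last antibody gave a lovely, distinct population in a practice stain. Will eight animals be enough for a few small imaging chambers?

Replace your final gate with CD27⁺, and accept those cells whether or not they carry NK1.1. Your scheme suits C57BL/6J, where NK1.1 is higher on the CD27⁺, IFNγ-biased subset. FVB/n mice show the opposite pattern, so your distinct population probably consists largely of IL-17-biased, CD27⁻ Vγ6⁺ cells. Demanding both markers has no established advantage, loses cells and could concentrate stray Vγ6⁺ cells.

Next, budget for a small harvest. At roughly 5,000 sorted γδ T cells per lung, eight mice give about 40,000, of which only a minority will be CD27⁺. Pool the lungs, and place the CD27 cutoff using a fluorescence-minus-one tube.

The strain difference rests on limited data, so run a pilot before filming. Display NK1.1 against CD27, with a C57BL/6J lung alongside if possible. Make sure few collected cells are CD3-bright and PD-1-high, which would suggest Vγ6⁺ carryover. Finally, give spare CD27⁺ and CD27⁻ cells three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. Expect enrichment rather than purity.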